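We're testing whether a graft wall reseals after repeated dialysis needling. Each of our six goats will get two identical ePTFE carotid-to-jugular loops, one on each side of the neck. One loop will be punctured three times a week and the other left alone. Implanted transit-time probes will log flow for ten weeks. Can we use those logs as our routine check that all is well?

A reassuring flow trace could lead you to clear a goat whose brain is in danger. Needled or not, ePTFE loops can constrict both jugular outflows in roughly a month, causing cerebral edema while blood still flows. Fit one loop per animal, spare the other jugular, and randomize goats to needling or none, recalculating your numbers. Add weekly ultrasound of both veins, and involve your veterinarian promptly if both are tightening. Not every lab sees this complication, so check for it by following your first few goats beyond week four.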